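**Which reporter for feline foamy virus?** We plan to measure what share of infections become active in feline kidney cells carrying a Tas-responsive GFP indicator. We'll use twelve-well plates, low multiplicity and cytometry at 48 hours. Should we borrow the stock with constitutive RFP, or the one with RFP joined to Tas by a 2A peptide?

**Best answer:** Ask what a cell must do to enter your denominator. Whenever being counted takes something beyond the event itself, real cases drop out. Bacterial geneticists meet this when they track gene duplications with a neighbouring fluorescent marker: duplications that exclude the marker go uncounted.

Linked RFP reveals only cells already making Tas, so nearly every infection would look active. With a constitutive marker in HT1080 indicator cells, only about a tenth of red cells are green at two days. Suspect a silent or defective majority in your system too.

Borrow the constitutive stock. Pilot it to measure the red fraction, f, and the green share of red cells, p, then collect 400/(f × p) cells for 400 double positives. Report both red titer and share, since linked RFP would show inhibition as lost titer while its share stayed high.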